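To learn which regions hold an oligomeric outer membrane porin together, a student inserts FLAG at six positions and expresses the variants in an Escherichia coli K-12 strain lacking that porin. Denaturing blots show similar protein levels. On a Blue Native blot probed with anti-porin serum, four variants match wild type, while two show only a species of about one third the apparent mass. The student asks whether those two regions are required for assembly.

Ordinarily one would score the absent upper band as failed assembly, but that assumes the serum sees every form equally. Consider how a band arises. The protein must reach the membrane, assemble, survive extraction and display enough epitopes. Failure at any stage leaves the same blank space, so each needs its own check.

For delivery, use fractionation and protease accessibility with a protected periplasmic control. For extraction, compare detergent supernatant and pellet.

Epitope display is the easiest stage to overlook. FLAG may destroy a dominant epitope, leaving others exposed only in unassembled protein. Hence, probe duplicate native blots with titrated serum and anti-FLAG. A specific upper band on either demonstrates some assembly.

FLAG can itself be buried, and scarce complexes can elude both probes. Hence, test cellular transport and record at least 100 bilayer insertions across three or more membranes, with a null control, looking for wild-type conductance. Conductance reflects assembly only if it depends on oligomer size.

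How often blots mislead is unknown, so require both probes and function to agree before declaring a defect.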